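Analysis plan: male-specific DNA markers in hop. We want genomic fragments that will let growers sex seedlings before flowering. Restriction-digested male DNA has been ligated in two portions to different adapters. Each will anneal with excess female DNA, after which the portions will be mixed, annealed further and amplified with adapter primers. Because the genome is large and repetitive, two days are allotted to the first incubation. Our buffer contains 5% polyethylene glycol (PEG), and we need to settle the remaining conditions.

The essential decision is to pair the long first incubation with a rise to about 15% PEG for the second. Genomic fragments obey the same kinetics as cDNA. An abundant fragment's single-stranded concentration falls to about 1/(kt), where k is the reassociation rate constant and t is time. After two days, the leftovers pair very slowly. Yet the whole library must come from leftovers that find a partner bearing the other adapter. Mixing in the original buffer may thus yield nothing amplifiable, whereas added PEG concentrates the strands effectively enough to resume pairing. Fresh female DNA contributes no adapters, and more cycling is no dependable substitute.

1. We will include a trace of a known fragment absent from hop, ligated to the matching adapter, in each tester portion.
2. As a starting point, each 5 µl reaction will contain 10 ng of tester, a 60-fold excess of driver and 5% PEG. We will denature it under oil and incubate at 68 °C for about 45 hours.
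3. We will merge the portions without denaturing and add a PEG stock volume of V × (target − current)/(stock − target), where V is the merged volume. With 55% stock, this is 10 × (15 − 5)/(55 − 15), or 2.5 µl.
4. After another 24 hours, we will dilute, fill in the ends and perform nested suppression PCR.
5. We will confirm product on a gel, then measure the spike and several shared repetitive and single-copy sequences against the input. The spike should gain as shared sequences level out.

These amounts derive from a single mammalian cDNA system, and a complex plant genome may shift the timing considerably. We will therefore also run 8- and 18-hour first steps, testing all three durations with and without added PEG. The best-enriched condition that amplifies consistently will supply the clones.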